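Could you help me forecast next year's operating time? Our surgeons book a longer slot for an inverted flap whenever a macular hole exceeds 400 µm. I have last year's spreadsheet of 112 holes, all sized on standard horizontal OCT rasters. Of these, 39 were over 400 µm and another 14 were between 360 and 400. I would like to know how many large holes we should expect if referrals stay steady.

Those widths come from horizontal slices through holes that are often oval and usually widest in another direction. Size is properly the narrowest gap in that widest meridian, so your entries probably average around 50 µm low.

Keep the raw values, mark the 14 borderline holes as probably large, and forecast about 53 alongside the unadjusted 39. The offset is provisional, so check upcoming patients with both rasters and centered radial scans. Ask which count should govern bookings, because a flap rule based on horizontal readings needs unadjusted values, and radial sizing is not proven to predict outcomes better.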